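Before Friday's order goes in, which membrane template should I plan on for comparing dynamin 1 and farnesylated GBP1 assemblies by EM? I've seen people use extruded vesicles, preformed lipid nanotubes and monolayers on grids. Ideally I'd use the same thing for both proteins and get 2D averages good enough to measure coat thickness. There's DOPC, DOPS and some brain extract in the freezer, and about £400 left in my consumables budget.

Plan on extruded vesicles, which suit both proteins. If your extract is Folch fraction I, order brain polar lipid extract or add 25% cholesterol, since GBP1 tends to form free polymers beside Folch vesicles, even with extra PS. This may not hold everywhere, so check your batch for coating.

1. Extrude the lipid at 1 mg/ml through 100 nm filters, adding about 20% DOPS if dynamin binds poorly.
2. Start with 0.2 mg/ml lipid and 2 to 5 µM protein, using GMPPCP for dynamin and GDP with aluminium fluoride, added last, for GBP1.
3. Screen in negative stain, but measure from the bilayer in cryo averages, because drying distorts thickness. Classify tubes and vesicles separately, excluding free GBP1 discs and stacks.

Spend the rest on filters, grids and nucleotides. Dynamin will tubulate the vesicles, so if matched curvature matters, also order galactosylceramide for nanotubes (about 40 mol%) and check that GBP1 coats them. Skip monolayers, which give mostly top views.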